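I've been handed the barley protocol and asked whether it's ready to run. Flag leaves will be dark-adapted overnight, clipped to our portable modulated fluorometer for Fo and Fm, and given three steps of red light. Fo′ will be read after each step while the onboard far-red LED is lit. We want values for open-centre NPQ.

Leftover quenching in the reference is the obvious worry, but a whole night of darkness should deal with that.

What bothers me is that the box doing the measuring also does the treating, and only during the second reading. If one function disturbs the other, I'll record the disturbance as biology, and it will loom large when I compare two nearly equal numbers.

In some fluorometers, built-in far-red makes the measuring light slightly stronger. I don't know that ours does this. If so, Fo′ will read high against Fo, and I'll understate the barley's open-centre NPQ.

So it needs two additions. I'll measure an inert fluorescent standard at our settings, take g as the signal with far-red on divided by that with it off, and check a non-fluorescent blank for offsets. Unless g is 1, every far-red reading gets divided by it before I subtract photosystem I fluorescence. I'll also collect F′ and Fm′ pairs during recovery, with centres reopened. Each leaf's slope of Fm/F′ − 1 against Fm/Fm′ − 1 should match my corrected open-to-closed ratio.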